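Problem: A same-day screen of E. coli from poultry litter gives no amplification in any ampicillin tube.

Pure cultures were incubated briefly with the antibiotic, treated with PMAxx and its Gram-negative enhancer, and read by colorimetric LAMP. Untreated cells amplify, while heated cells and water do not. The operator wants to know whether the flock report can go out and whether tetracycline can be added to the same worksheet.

A report of "all susceptible" could be hiding resistant isolates. After ampicillin exposure, dye plus enhancer can suppress a resistant strain's signal as completely as heat killing. The dye detects permeability, and permeable cells may be alive. Your controls cannot reveal this because neither received ampicillin.

Do not remove the enhancer from every test, however. Tetracycline presumably leaves membranes intact, and susceptible cells can look resistant without it. Hold the report and set up each drug separately.

1. Prepare known resistant and susceptible strains at about 10^7 CFU/mL, along with heat-killed and no-template controls.
2. Incubate both strains with and without drug for 30 minutes at 37°C. Use a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
3. Divide each suspension among no dye, 25 µM PMAxx, and 25 µM PMAxx with 1× enhancer. Allow 10 minutes in darkness, then illuminate for 10 minutes on ice.
4. Run LAMP and convert absorbances to (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale.
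5. Choose the condition that keeps the exposed resistant strain near the live signal and turns the exposed susceptible strain negative. Expect dye alone for ampicillin and dye with enhancer for tetracycline.
6. Check by qPCR, taking ΔCt as Ct with dye minus Ct without dye. Exposed resistant cells should match live cells, and susceptible cells should give larger values.
7. Retest the litter isolates, including both exposed strains in every run.

Mark the existing results "indeterminate," as you would any run in which either strain fails. Repeat those tests under corrected conditions and confirm by broth microdilution.

These settings rest on few strains and may vary with resistance mechanism, so calls remain presumptive until checked locally against microdilution. They are not established for raw litter, sparse suspensions, other species or other drugs.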